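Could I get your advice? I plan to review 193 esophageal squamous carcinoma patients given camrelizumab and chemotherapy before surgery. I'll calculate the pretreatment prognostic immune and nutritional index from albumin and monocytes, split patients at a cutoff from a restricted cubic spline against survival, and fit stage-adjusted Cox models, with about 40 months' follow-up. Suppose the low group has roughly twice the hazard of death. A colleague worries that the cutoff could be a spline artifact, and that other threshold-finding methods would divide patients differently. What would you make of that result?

I'd take it as evidence that a low index marks worse survival in these patients, beyond what stage tells you, provided the confidence interval excludes one.

Would another method pick a different cutoff? Probably, but think about what that changes. It moves patients near the boundary, while those with clearly low or high values stay where they are. If risk climbs as the index falls, any reasonable split leaves the low group doing worse. For the method to have created the finding, the excess deaths would have to sit mostly among a few borderline patients, and a smooth spline is poorly suited to chasing such a cluster. The direction also makes sense, since low albumin and high monocytes reflect poor nutrition and inflammation.

Choosing the split from the same survival data can flatter the hazard ratio, so I'd treat twofold as approximate and the cutoff as a convenient dividing line. Show the spline you'll already have beside the Cox result, and report low pretreatment index as an adverse prognostic marker in this cohort.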